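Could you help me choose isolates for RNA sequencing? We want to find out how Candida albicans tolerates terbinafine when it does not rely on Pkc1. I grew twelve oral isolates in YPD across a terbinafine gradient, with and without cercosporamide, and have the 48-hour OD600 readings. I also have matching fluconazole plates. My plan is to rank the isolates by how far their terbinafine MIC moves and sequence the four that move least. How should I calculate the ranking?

Repeat the terbinafine plates with staurosporine before you rank anything. Cercosporamide is the more selective Pkc1 inhibitor, but it can fail to enhance terbinafine even though genetically impairing Pkc1 causes hypersensitivity. It reportedly even protects hypersensitive mutants from this drug, so you could spend your sequencing budget on four false negatives. Your fluconazole plates cannot exclude that. Both antifungals block ergosterol synthesis, but compatibility has to be established for each.

1. Titrate staurosporine alone against each isolate in twofold steps from about 5 to 1,000 ng/mL. Take the highest dose that leaves about 90% of growth. A reference dose with terbinafine is 37.5 ng/mL.
2. Run terbinafine with and without your chosen dose, including concentrations that alone reduce growth by less than half. Add micafungin plates to confirm that the inhibitor is active.
3. Read OD600 after 48 hours at 30°C. Subtract the blank, then divide by the blank-corrected antifungal-free control with the same inhibitor treatment.
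4. Find each MIC80, the lowest concentration that cuts growth by 80%. Rank isolates by MIC80 without inhibitor divided by MIC80 with it.
5. Examine any ratio near or below one. Better growth with the inhibitor at inhibitory terbinafine concentrations signals antagonism. If you have a hypersensitive strain, test for rescue too, because an inhibitor that rescues it cannot give an informative negative.

Apply that last check to cercosporamide as well. The direct evidence for its failure is narrow, and the idea that the compounds inactivate one another is unproven.

Isolates that remain tolerant with an active, compatible inhibitor are your sequencing candidates, and there may be fewer than four. Treat the labels as provisional until you confirm them genetically, particularly because staurosporine inhibits many kinases besides Pkc1.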